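Macrophages on the walls of an embryonic mouse brain's cavities cling there with no tissue around them. During preparation and staining they come loose, so counts suggest a sparsely populated surface. Covering slices with agarose keeps them in position. Wherever something is weakly anchored, its displacement during processing can pass for a true negative.

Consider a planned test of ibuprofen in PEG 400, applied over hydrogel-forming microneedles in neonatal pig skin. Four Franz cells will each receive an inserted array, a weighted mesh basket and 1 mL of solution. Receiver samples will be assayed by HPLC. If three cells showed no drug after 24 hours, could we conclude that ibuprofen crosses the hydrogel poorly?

The arrays are as unsecured as the macrophages, and flooding exposes them much as processing exposes those cells. Loosely weighted needles can emerge before taking up skin water, and PEG 400 scarcely swells them. Empty receivers could therefore condemn a drug that never had an open route. An imprint in the skin with unswollen needles would indicate this failure.

A continuous cover would obstruct the backing, so the restraint here must be open. Repeat the test with a rigid steel grid over a 0.5 mm spacer, which permits swelling. Clamp both into the cell, then flood the donor. Judge the drug only from arrays that finish swollen and embedded.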